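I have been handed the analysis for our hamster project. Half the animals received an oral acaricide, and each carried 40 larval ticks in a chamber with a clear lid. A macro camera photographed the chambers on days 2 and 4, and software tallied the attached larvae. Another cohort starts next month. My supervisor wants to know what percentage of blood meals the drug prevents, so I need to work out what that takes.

I should collect the replete larvae that drop from each hamster next month, using individual cages over water. Efficacy is then 100 × (C − T) / C, with C and T the mean recoveries per control and treated host. I will recalculate with molted nymphs about eight weeks later and list results by hamster, since one underdosed animal could supply every survivor. Subtracting photograph tallies would tend to flatter the drug, because hidden feeders leave unrecorded and newly visible larvae cancel departures. For the existing cohort, I will write that completed feeding was not measured.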